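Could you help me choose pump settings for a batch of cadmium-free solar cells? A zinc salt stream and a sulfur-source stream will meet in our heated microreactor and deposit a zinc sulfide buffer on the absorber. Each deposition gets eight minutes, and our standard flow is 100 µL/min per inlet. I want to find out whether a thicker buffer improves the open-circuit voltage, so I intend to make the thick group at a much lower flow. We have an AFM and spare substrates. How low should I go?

The usual approach is to treat longer residence as more deposition, but your "thick" group could turn out thinner. In short nitrobenzenediazonium/iodide coatings on graphite, slow and very fast flows both give a monolayer, while intermediate flow gives about double in mid-channel. Slow flow nearly catches up only after about an hour. Zinc sulfide need not follow that pattern, so find its response before committing cells.

Deposit on spare substrates at 20, 100 and 400 µL/min per inlet, twice each, for the full eight minutes. Keep the temperature and concentrations fixed. At the same channel position on each, measure the AFM step down to bare substrate and the area occupied by holes. Holes matter here because they can affect voltage independently of thickness.

If one flow gives a thicker layer by more than the spread between duplicates, use it. Otherwise, choose on coverage and reagent consumption. Then try a longer deposition at the chosen flow for your thick group, and finish the cells once AFM confirms that the two groups differ in thickness.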